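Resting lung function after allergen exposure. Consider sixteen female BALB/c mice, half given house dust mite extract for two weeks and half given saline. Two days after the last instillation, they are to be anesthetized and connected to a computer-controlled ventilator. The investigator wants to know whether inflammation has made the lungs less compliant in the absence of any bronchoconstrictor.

Most people would begin by comparing oscillometric compliance. That falls by only about 3%, and detecting it takes well over a hundred mice per group. Partial pressure–volume loops show about 6%. Neither can establish normality with a null result. A full-range loop from degassed lungs shows a loss near 35%, well within reach of eight mice per group.

Perform this terminal maneuver last. Give the deeply anesthetized mouse pure oxygen for about five minutes, then close the airway for another five. Inflate slowly to 40 cmH₂O and deflate to −10 cmH₂O, checking for leaks and incomplete degassing. Compliance is ΔV/ΔP along the straight part of deflation, using one window, typically 3–7 cmH₂O, for all animals.

Do not skip degassing. Partial loops reach the same peak pressure, so the advantage probably comes from the uniform starting volume.

Name the maneuver when reporting, and remember that airspace fluid can lower compliance without tissue stiffening. The percentages have a narrow evidence base, so run a pilot if you change strain, sex, or allergen.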